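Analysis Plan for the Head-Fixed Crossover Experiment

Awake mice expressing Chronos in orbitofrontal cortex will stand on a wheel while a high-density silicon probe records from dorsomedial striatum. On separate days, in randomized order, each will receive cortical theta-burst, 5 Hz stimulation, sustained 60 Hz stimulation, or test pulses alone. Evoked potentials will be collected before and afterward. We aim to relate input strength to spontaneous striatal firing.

Coding sessions as strengthened or weakened from slice conventions could assign effects to plasticity that never occurred. Those conventions hold in only some awake preparations. Here we expect control-like responses after theta-burst and 5 Hz, and strong depression after minutes of 60 Hz. Evidence is limited and inconsistent across labs, so we will verify every protocol and check for carryover.

We will calculate 100 × amplitude / mean baseline amplitude, average channels within mice, and subtract each mouse's control-day change. These differences and their confidence intervals will determine how protocols are labeled.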